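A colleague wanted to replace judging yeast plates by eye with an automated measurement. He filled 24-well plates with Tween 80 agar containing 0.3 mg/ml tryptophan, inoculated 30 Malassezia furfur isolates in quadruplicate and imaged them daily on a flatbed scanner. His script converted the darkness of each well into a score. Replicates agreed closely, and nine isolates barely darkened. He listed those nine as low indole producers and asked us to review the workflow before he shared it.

The scanner records colour consistently, but it cannot detect a capacity that the medium fails to bring out. With so little tryptophan, Tween 80 agar can leave a productive strain almost colourless in every replicate. Pigment is favoured when tryptophan provides the nitrogen, carbon comes from elsewhere and sulfate or sulfide is available, and strains respond differently. He should keep the imaging and change what goes into the wells.

First, he should prepare two bases, both free of peptone and added ammonium, with 20 g agar per litre. The screening base needs 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile per litre. Cysteine or methionine will not substitute for the sulfate. The second base, peptone-free mDixon, needs 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre.

Next, he should rescreen all 30 isolates at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, scanning on days 4 and 8. The script should subtract uninoculated wells and then each isolate's zero-dose signal. It must measure both colony and agar, since pigment ends up in both, and rank at a dose and time before darkness plateaus.

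Pale isolates then go onto the second base for roughly ten days. Darkening there reveals a phenotype that depends on the medium.

Finally, he should follow his shortlist in liquid for a week, dividing the blank-corrected OD400 of cell-free supernatant by culture OD600. LC-MS or an aryl hydrocarbon receptor reporter should compare cultures with and without tryptophan. Only isolates that grow comparably, stay pale on both bases and test low belong on his list.

How often the original agar misleads is unknown, but comparing his old and new scans will show how much it mattered for these isolates.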